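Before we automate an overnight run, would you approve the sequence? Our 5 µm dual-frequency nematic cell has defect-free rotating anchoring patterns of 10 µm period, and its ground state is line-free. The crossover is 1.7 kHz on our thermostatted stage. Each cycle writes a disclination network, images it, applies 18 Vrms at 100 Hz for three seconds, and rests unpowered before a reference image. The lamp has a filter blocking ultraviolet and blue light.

A night of illumination might ordinarily threaten the alignment layer, but your filter removes the wavelengths that would rewrite it.

I would look instead at the step that is supposed to wipe out the cycle's history by brute alignment. When two states are separated by an energy barrier, pushing hard on the whole sample needn't move it from one to the other. Some of the old organization probably persists and spreads again once you let go. Your 100 Hz pulse stands the bulk director up, but the network can partly return during the rest. Some reference images would then contain lines, and subtracting them would understate what the next cycle writes.

Please change that step before running, because low-frequency drive alone is an unreliable eraser, even at 18 Vrms. The lines need disrupting first. Although the dielectric anisotropy vanishes at crossover, driving near it produces strong director fluctuations, of uncertain origin, that do this. Program a sweep from 5 kHz to 1 kHz at a constant 8 Vrms, initially lasting tens of seconds. Follow it with a hold at 1 kHz, long enough for a mostly vertical, line-free cell, and then switch off. Supervise several cycles, viewing the relaxed cell without polarizers too. If periodic patches remain, lengthen the sweep or raise the voltage slightly before leaving it overnight.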